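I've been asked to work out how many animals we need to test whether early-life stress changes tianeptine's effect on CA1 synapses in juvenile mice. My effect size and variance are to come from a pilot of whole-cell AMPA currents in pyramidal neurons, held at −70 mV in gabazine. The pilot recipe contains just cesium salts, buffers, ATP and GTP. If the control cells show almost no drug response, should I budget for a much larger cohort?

First I need pilot cells with 100 µM spermine in the pipette. Without it, these currents grow after break-in and tianeptine's enhancement is hidden, even at −70 mV. More mice won't recover a response that the recording has removed.

Because labs report differing results, I'll ask for interleaved cells with and without spermine, all in gabazine and followed from break-in. If only the spermine cells respond, I'll take my estimates from them and specify that internal for both stressed and control mice. I'll hold the animal request until then.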